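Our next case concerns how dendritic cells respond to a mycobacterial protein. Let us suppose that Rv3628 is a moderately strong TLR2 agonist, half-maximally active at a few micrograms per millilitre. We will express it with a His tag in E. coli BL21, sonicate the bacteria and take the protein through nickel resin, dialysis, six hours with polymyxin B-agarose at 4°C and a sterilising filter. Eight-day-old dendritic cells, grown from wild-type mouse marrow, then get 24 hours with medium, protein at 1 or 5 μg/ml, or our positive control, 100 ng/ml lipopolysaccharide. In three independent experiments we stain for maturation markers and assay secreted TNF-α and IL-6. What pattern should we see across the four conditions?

TLR2 signals through MyD88 to NF-κB and the MAP kinases, prompting dendritic cells to display more costimulatory molecules and secrete inflammatory cytokines. Lipopolysaccharide does much the same through TLR4, so with a protein made in E. coli we should ask whether endotoxin could distort the pattern. To flatten the dose response, enough would have to survive to nearly saturate the cells at our lower dose, roughly several nanograms per microgram of protein. We have included polymyxin B-agarose to remove it, and the traces normally left are well below that. They would also rise with protein dose, leaving the order of our conditions unchanged.

We therefore expect a graded response. In medium alone, most cells should remain immature, with modest CD80, CD86 and MHC class II, a small spontaneously matured population, and little TNF-α or IL-6. At 1 μg/ml we should see a measurable rise in both markers and cytokines, and at 5 μg/ml a clearly larger one. If we take 3 μg/ml as half-maximal and assume a simple saturation curve, these doses give roughly a quarter and three-fifths of the protein's maximum effect, so five times the protein yields about two to three times the response.

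Lipopolysaccharide at 100 ng/ml is a strong, near-saturating stimulus. Although absolute values will vary among our three experiments, the order should hold: medium lowest, then 1 μg/ml, then 5 μg/ml, with lipopolysaccharide probably highest.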